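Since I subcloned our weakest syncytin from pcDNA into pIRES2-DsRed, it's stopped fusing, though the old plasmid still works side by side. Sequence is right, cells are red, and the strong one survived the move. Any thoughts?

My best bet is the IRES cassette, which can make a weak fusogen look inactive even when the protein is unchanged. The mechanism is uncertain, but your weakest syncytin may have dropped below the level needed for fusion, while the strong one has enough margin to hide that. Red cells show that the transcript is there, but DsRed is translated separately.

These are the causes I'd consider, in order:

1. Expression is lower. Besides the IRES effect, pcDNA3 and 3.1 carry a different untranslated region and polyadenylation signal. You can try more DNA within what the cells tolerate, keep them near confluence and score at 48 and 72 hours, though waiting longer may not bring fusion back.

2. The start context changed. A correct coding sequence can still have lost its Kozak sequence or gained an upstream ATG from the cloning junction. Compare both plasmids from promoter to start codon, and check that the stop codon came across. Restore the original context if they differ.

3. The new prep transfects poorly or is toxic. Suspect this if the cells are fewer, dimmer or sicker than with the strong syncytin in the same vector, and make a fresh endotoxin-free prep.

To tell them apart, read the junctions first, then run one plate with the old plasmid at full, half, quarter and eighth doses, keeping total DNA constant with empty vector. Put the new construct alongside, plus a well of old plasmid mixed 1:1 with the new one. If fusion vanishes after a small dilution, a modest expression drop is enough to explain this. If the mixture fuses much worse than the half dose, suspect the prep. A Western, if you have an antibody, will show whether levels differ. I wouldn't add a tag for this, since it can itself change the protein's level or location.

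For fusion assays, I'd go back to pcDNA, with every syncytin you compare untagged and alone on its transcript, and retest any other IRES negatives that way. If you need red cells, cotransfect a red marker at about 4:1 and check that this one still fuses. If the difference between vectors persists with sound junctions and a fresh prep, report it as fusogenic, with detection depending on the construct.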